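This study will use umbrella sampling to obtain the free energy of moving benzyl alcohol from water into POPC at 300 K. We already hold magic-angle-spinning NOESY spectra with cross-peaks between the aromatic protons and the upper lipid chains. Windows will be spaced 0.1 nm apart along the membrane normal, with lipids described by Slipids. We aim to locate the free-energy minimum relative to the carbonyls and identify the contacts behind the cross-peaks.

Lipid parameters will be settled before any windows are launched, since longer sampling cannot repair misplaced carbonyls. The original Slipids will be our default. Despite better headgroup and glycerol order, the 2020 revision has around four times the sn-1 order error and brings both esters to one depth. Its unchanged area per lipid conceals these faults.

Solute-free bilayers will be run identically under each version, with 1.4 nm cutoffs, and judged on three criteria.

1. Per-hydrogen order, S = ⟨3cos²θ − 1⟩/2 for C–H angle θ to the normal, should match NMR. Mean absolute errors will be reported separately for headgroup with glycerol, sn-1 and sn-2.
2. Hydrogens sharing sn-1 C2 or C3 should agree within 0.02.
3. The ester offset, |z(sn-2)| − |z(sn-1)| measured from the midplane, should exceed zero by more than its block-averaged uncertainty.

The last criterion derives from structural reasoning, and support for our default is confined to pure POPC at one temperature. We will therefore duplicate the windows around the minimum with the other version. Contacts with glycerol and uppermost sn-2 will be labeled tentative.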